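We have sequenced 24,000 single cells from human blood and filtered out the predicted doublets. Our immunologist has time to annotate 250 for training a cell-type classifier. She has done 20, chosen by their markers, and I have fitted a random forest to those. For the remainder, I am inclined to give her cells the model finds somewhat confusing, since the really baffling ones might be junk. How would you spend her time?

Give her the baffling ones. On filtered data, a moderate band, such as the 75th percentile of uncertainty, tends to do worse than random sampling, whereas the top of the ranking tends to beat it. Score each unlabeled cell's class probabilities with H = −Σ p log₂ p, have her label the ten highest, retrain, and repeat until you reach 250. Handle junk by letting her reject suspicious cells individually. If she finds doublets everywhere, revisit your filtering, because the advantage is not established under heavy contamination.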